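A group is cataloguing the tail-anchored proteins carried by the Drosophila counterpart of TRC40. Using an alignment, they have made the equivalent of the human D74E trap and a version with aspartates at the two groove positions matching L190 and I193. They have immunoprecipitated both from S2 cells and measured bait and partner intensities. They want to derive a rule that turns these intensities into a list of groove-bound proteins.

Begin with what produces the signal. Well below saturation, a client's background-corrected signal is roughly C = k × B × P × A. Here k is its detection factor, B is bait signal, P is available precursor, and A is its tendency to stay bound to that bait.

Dividing by bait and comparing constructs cancels k:

R = (C/B for the mutant) / (C/B for the trap).

If precursor supply is similar, R approximates A(mutant)/A(trap).

The usual rule accepts only proteins with R well below 1. It assumes that aspartates lower A for every groove-bound segment. However, the substitution both removes hydrophobic contacts and adds negative charge. An ordinary segment suffers, whereas one with a central histidine may be accommodated. Thus R at or above 1 is compatible with groove binding, as with human golgin-84.

Lysines at the same positions also remove the hydrophobic contacts, but reverse the charge. They therefore help separate the explanations. Backup targeting routes do not enter A, so they cannot predict the exceptions. The procedure follows.

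1. Flag central transmembrane histidines. Separately, note that mean Kyte–Doolittle hydropathy around 2.05 or higher loosely favors trapping.
2. Express empty vector, wild type, the trap, and its aspartate and lysine versions. Immunoprecipitate from ultracentrifuged cytosol without detergent or crosslinker.
3. Calculate R for both mutants and confirm by blotting.
4. Read low aspartate R as ordinary groove binding. Retention with aspartates and low lysine R suggests charge-sensitive groove binding. Retention with both suggests another mode, possibly chaperoning.
5. Look for diffuse client staining, and use digitonin washout to test whether it is cytosolic.
6. Assess pathway dependence separately by depleting the fly TRC40 and WRB counterparts together and measuring client levels.

The electrostatic account is a hypothesis based on a few human golgins. Test it in flies by replacing the histidine and asking whether aspartate R falls.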